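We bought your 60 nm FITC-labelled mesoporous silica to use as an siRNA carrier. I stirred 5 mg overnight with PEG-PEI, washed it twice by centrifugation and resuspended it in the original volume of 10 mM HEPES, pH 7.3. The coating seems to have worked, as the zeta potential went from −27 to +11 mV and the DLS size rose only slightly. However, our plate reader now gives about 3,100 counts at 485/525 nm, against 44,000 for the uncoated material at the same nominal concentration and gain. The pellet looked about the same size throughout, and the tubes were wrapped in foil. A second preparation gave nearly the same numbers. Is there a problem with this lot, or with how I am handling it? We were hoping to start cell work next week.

Probably neither. Adsorbed PEG-PEI can make FITC mesoporous silica roughly 5 to 20 times dimmer despite the positive surface charge, so your 14-fold drop fits. The cause is uncertain: PEI may trap protons near the dye or quench it directly. Dye could also have leached, since PEI makes water alkaline and its amines attack silica.

To distinguish dimming from loss, rock equal amounts of coated and uncoated particles overnight in 1 M NaOH, then read at about 490/520 nm. Similar readings mean the dye is still there, while a persistent gap suggests loss. Also read the coating supernatant and washes at matched pH, repeating on a small scale if necessary. Include a buffer-only overnight control to reveal loosely held dye. If its signal pellets with the particles, the lot is fine.

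If the dye is still there, go ahead next week. Quantify particles after the same digestion, against standards from each formulation's own dosing suspension. If you need more signal, try less polymer, checking that siRNA still binds on a gel.

For leaching, make a new batch, since etching can damage the pores, which TEM would show. Adjust the PEG-PEI to pH 7 before adding particles, coat for 30 minutes, wash promptly and use fresh. Coating in ethanol also protects the silica, if your polymer dissolves.

FITC brightness changes again in acidic endosomes, so don't convert cell intensities into coated versus uncoated uptake ratios. Track delivery with Cy5-labelled siRNA, which stays bright there.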